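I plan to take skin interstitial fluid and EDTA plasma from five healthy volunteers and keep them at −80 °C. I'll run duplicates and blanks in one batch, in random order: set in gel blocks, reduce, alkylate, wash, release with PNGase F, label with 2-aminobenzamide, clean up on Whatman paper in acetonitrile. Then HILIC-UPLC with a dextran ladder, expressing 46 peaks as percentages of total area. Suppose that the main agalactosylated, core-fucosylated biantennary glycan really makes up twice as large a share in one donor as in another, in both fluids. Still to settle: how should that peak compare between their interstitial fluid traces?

Let's imagine that we get the wrong donor ratio even though the duplicates agree, the blanks are clean and the ladder runs properly. Random variation in release, labelling or chromatography would have separated the duplicates, and one randomised batch gives drift little chance to follow a donor. So we need a reproducible bias that favours some glycans over others.

The paper clean-up is a candidate, because our peak, FA2, is fairly small and neutral and could wash off more readily than large sialylated glycans. Let's try illustrative true shares of 5% and 10%, and recover FA2 only 80% as well as everything else. After normalising, we get about 4.0% and 8.2%, which is still twofold. To erase the difference, we would need relative recovery to halve in just one donor, in both duplicates. With the same kind of fluid and identical handling, that is unlikely. Release and labelling offer little more scope, since PNGase F readily removes this mammalian core-fucosylated glycan from denatured protein, and each glycan takes one fluorophore.

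What about the fluid itself, which a reagent blank can't represent? It contains less protein than plasma, and collection may dilute it unevenly between donors. However, percentages cancel the total amount, and washing the gel blocks removes salts and free sugars before release. We would only be in trouble if one trace were so weak that much of its area disappeared into the baseline. Losing a few minor peaks would barely move the denominator, and FA2, which comes largely from abundant IgG, should be easy to integrate.

So we should expect that peak's percentage of total area to be about twice as large in the one donor's interstitial fluid trace as in the other's, in the same direction as in plasma. Raw peak heights need not differ twofold, but the normalised areas should, and the plan can stand.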